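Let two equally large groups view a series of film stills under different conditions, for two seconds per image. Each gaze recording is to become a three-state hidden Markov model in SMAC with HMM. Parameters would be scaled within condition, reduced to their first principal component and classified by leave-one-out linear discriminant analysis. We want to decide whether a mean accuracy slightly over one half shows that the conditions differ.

Write the recordings as X and the labels as y. Hidden states must be estimated, and fitting involves a random seed s, so the parameters are F(X, s). Accuracy is therefore A(s) = A(F(X, s), y).

A permutation replaces y while leaving F(X, s) fixed. Its p value thus describes one seed. This matters in the stated film-still pipeline, where changing s shifts A by a few percentage points and changes whether weak classification is significant. More permutations cannot reveal that dependence, so we must vary s itself.

Labels must also stay out of the held-out features. Hence, estimate scaling, component and classifier on training data, never scaling by condition. The argument does not tell us how much variation will then remain, so measure it.

Preset ten seeds and refit all models for each. Reuse the same 2,000 participant-level permutations, so that only the fits differ, and compute

p(s) = (1 + number of permuted accuracies ≥ A(s))/2,001.

Verify that permuted accuracy averages about one half, and report it with every A(s) and p(s). Accept agreeing verdicts when the spread is small beside the margin over chance. If p(s) straddles the significance threshold, declare the result fragile.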